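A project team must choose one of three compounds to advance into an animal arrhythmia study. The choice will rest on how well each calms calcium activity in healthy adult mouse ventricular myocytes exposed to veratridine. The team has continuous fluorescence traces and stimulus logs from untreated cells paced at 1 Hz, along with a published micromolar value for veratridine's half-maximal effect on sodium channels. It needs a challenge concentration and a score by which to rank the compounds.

The ranking depends on how an extra peak arises. Suppose modified channels add sodium q per beat, and the cell clears a fraction k of its excess sodium between beats. The excess settles near q/k, so slow clearance magnifies a small influx. Longer depolarization increases q further. Sodium/calcium exchange then retains calcium until stores release it spontaneously.

This likely mechanism means events can begin when very few channels are modified. The half-maximal channel concentration can overshoot a hundredfold or more, causing irreversible overload in which all three compounds look useless.

The dose must therefore be set by the events themselves. Start near 20 nmol/L, expecting unpaced peaks within minutes. Evidence for that figure is thin, so pilot it, decreasing if cells approach hypercontracture and increasing gently if they remain regular.

At a dose cells survive throughout, record baseline, veratridine, added compound, and compound washout, each for over two minutes. Count peaks unmatched to stimuli in each final 50 seconds. Rank by S = 1 − (mean count with compound)/(mean count with veratridine alone), provided events return on washout and the compound alone spares normal transients.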